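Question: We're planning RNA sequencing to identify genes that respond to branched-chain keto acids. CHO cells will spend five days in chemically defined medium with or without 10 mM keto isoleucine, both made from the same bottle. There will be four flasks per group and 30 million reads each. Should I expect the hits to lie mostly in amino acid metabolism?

Best answer: Starting from one bottle only guarantees a match until you mix something in. An added ingredient can shorten the life of another, so one treatment becomes two. Some vaccine proteins, for instance, survive a warm week in buffer but become unrecognisable to antibodies in a particular adjuvant, and nobody knows why.

Your treated cells may be getting less vitamin as well as more keto acid. Any response to that shortage, perhaps in energy metabolism, would be misfiled among your hits.

Specifically, keto isoleucine can strip much of the riboflavin from fresh medium, although the consequences for cells aren't established. Before sequencing, measure riboflavin by standard addition in both finished media, fresh and after five cell-free days in the incubator. If it falls, include a group without keto acid at equally low riboflavin, verified by assay. Genes that also move there can't be assigned directly to the keto acid.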